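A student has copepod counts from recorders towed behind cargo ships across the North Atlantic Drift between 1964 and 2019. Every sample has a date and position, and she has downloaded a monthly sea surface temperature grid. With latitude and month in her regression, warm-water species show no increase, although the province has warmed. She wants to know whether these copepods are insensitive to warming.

**1. How do such records come about?**

Ships go where trade takes them, so tracks shift over decades. Ten degrees of longitude toward colder water, at 0.1°C per degree, subtracts 1°C, roughly the whole period's warming. Latitude and month terms cannot remove that. In this province, expect flat or falling temperatures at the sampled positions.

**2. What should she calculate first?**

She should extract two datasets from her grid: the sampled cells and months, binned and weighted like her counts, and all the province's cells and months. She then fits temperature = month effect + a × centered latitude + b × year + error to each, and compares the estimates of b and their intervals.

**3. If only the full grid warms, what can she conclude?**

Her counts describe the sampled locations and cannot establish insensitivity to warming. She may also have sampled different communities over time. Route movement is a plausible but unproven cause, which she can explore by plotting longitude against year.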